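An immunologist using OX40-Cre mice would naturally assume that the gene has been deleted only in activated and regulatory T cells. But the tool works in epidermis and hair follicles too, so T cells can take the blame for the skin's own disease. A label is only known to be exclusive where somebody has looked.

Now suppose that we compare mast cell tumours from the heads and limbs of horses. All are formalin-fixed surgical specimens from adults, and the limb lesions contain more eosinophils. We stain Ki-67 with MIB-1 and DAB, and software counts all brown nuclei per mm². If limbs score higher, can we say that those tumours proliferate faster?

We are again letting one label define a cell type in mixed tissue, where any other labelled residents get added to its account. Our equivalent of the epidermis could be the eosinophils. If they stain, we could mistake a difference in inflammation for one in growth.

In dogs' mast cell tumours, granulocytes often do stain, weakly and nonspecifically, inflating even counts per area. In horses that's a suspicion, so inspect the software's calls over eosinophil-rich fields. If those cells are being counted, grade nuclei by intensity, put the strong limit beyond the granulocytes, and compare strong nuclei per mm². This appears to reduce the bias in dogs, but isn't proven to isolate tumour cells. Double labelling for Ki-67 and the mast cell marker KIT should show whether it does in your horses.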